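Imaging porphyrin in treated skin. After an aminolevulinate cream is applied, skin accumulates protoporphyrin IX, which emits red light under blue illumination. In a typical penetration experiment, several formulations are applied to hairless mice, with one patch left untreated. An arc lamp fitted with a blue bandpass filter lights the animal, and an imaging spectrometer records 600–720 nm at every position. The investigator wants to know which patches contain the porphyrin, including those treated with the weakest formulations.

The background in such spectra has two sources. Autofluorescence declines with wavelength, whereas lamp light that passes the excitation filter and reflects from the skin can increase. Their sum may slope up at one position and down at the next, even after dark subtraction and response calibration.

The appropriate model is therefore

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60,

where PpIX and Pₖ are reference spectra of the porphyrin and its photoproducts. Only a and cₖ are constrained to be nonnegative. Requiring b₁ ≤ 0 widens the uncertainty wherever the background rises. It probably also lowers a, because the main peak lies in the shorter half of the window, where a flat baseline sits too high. Refitting blanks with known signals added reveals the size of this bias.

Detection is decided locally, since noise and absorption vary. With design matrix A and residual variance s², the coefficient covariance is s²(AᵀA)⁻¹. Accept pixels where a exceeds its 99.99% confidence half-width.

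Add a measured leakage spectrum only if untreated skin leaves structured residuals. With laser excitation, a declining background may suffice, provided blanks confirm it.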